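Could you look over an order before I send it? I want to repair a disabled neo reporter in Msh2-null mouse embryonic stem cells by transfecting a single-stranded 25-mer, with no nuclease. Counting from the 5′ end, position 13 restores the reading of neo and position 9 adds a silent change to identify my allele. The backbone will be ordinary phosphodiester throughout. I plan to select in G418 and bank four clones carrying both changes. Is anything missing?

Your order is fine as it stands. The design that needs extra work has its unselected change further out, at position 5. There the oligo is cut internally, between the outer change and the selected edit, and only about one resistant colony in ten has both. Capping the 5′ end does not help that design, whereas three phosphorothioates between positions 5 and 8 bring it to about nine in ten.

Your silent change is at position 9, and selected colonies reliably keep a change there without protection. Active mismatch repair would severely reduce editing with an extra mismatch at that position, but your Msh2-null cells lack it.

Transfect as usual, with a no-oligo dish alongside to show any background resistance. Allow the cells to recover, apply G418 and pick about eight well-separated colonies, which leaves spares for any that grow poorly. Amplify the reporter and sequence across both positions as your normal clone confirmation, then bank four. Send the order with the plain backbone.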